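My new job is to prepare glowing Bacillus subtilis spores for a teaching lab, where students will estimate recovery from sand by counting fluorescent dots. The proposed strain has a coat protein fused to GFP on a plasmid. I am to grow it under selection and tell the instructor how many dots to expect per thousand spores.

I can't assume resistant means fluorescent. Plasmid-borne exosporium fusions in Bacillus anthracis Sterne leave spores dark despite retaining the marker. A coat protein in another species may behave differently, so I'll check. I'll choose a few hundred spores in brightfield, score them against untagged ones, and patch colonies from the same batch, grown without antibiotic, onto selective plates. Nearly universal labeling means the plasmid stays; matching dark and sensitive fractions mean improving its maintenance. Clearly more dark than sensitive means integrating one dimmer copy and recounting. The instructor gets my counted fraction multiplied by a thousand.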